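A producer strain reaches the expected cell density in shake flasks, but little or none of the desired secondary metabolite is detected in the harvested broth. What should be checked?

First check that the culture actually entered its production phase, since conditions that give good growth often repress secondary metabolism. I would work through these in order:

- The harvest may be mistimed. Sample from late exponential phase through several days of stationary phase to catch late production or degradation.
- The medium may be repressive. Reduce phosphate or ammonium, replace glucose with glycerol or starch, and confirm any required inducer, precursor or trace metal.
- The product may be lost in processing. Extract pellet and supernatant separately, and spike standard into whole broth to test recovery and detection. If recovery is poor, change the solvent, extraction pH or filter.
- Oxygen or pH may be unsuitable. Use baffled flasks filled to 10 to 20%, and add buffer if the pH drifts.
- The strain may have lost productivity. Return to an early frozen stock, confirm purity and identity, and test several colonies.

The spike and pellet extraction are the quickest start, as they separate failed recovery from failed production in a day. Follow with a time course comparing current and early stocks in a proven medium. If both remain negative, check expression of the biosynthetic genes by RT-qPCR and try several other media, including agar. For unstable or self-inhibitory hydrophobic products, adding about 2% HP-20 or XAD-16 resin often helps.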